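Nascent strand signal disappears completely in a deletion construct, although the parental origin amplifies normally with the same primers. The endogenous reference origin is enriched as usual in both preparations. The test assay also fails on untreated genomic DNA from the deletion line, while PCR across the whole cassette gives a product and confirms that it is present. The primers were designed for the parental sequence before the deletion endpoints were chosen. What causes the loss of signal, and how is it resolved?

The deletion has almost certainly removed all or part of a primer binding site. Failure on untreated genomic DNA shows that the assay cannot detect this allele, while the cassette PCR and reference origin show that the construct is present and the nascent strand preparation worked. The missing signal therefore says nothing yet about origin activity.

Align both primers, and the probe if there is one, to the deletion allele. Losing even a few bases at a primer's 3′ end can abolish amplification. If both sites should be intact, sequence the cassette PCR product to look for a larger deletion or a rearrangement at the junction.

Design a new 70 to 150 bp amplicon in sequence retained in both constructs and specific to the cassette. Keep it the same distance from the expected initiation site in each (for a G4-dependent origin, count from the last required G4), because bringing it closer can raise the signal by itself. If the deletion makes that impossible with one pair, use a separate pair for each construct at matched distances. If initiation may have moved, use two or three amplicons on either side and compare the profiles.

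Confirm a single product and similar efficiency, around 90 to 110%, on genomic DNA from both lines. Then rerun the existing nascent strand preparations, quantifying against each line's genomic DNA and normalizing to the reference origin. Only if the new assays amplify the genomic DNA but show no nascent strand enrichment across the region should you conclude that the deletion inactivated the origin.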